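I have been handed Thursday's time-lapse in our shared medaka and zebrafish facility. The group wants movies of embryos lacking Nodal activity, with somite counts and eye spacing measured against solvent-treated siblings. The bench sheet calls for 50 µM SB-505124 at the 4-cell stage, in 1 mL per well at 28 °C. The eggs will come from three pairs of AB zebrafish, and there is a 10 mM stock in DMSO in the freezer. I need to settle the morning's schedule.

Is there any reason to hold back the drug? There would be with medaka, which have been reported to fall apart when exposed before the blastula stage. For them I would wait about 6–8 hours, confirm that they were blastulae and use only 7.5 µM, expecting absent somites, a badly affected nervous system and often cyclopia. But Thursday's eggs are zebrafish, and that restriction does not apply to them. Treatment at four cells gives embryos resembling Nodal mutants, which is what the group wants. I will follow the sheet as written.

Each well needs 1,000 µL × 50 µM ÷ 10,000 µM, or 5 µL of stock. That makes 0.5% DMSO, which I will match in the control wells. Zebrafish reach four cells about an hour after fertilization, so I will warm the medium and label the plate before pulling the tank dividers. Then I will collect promptly, pick normally cleaving embryos, dose at four cells and start recording. I can measure somites and eyes on Friday.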